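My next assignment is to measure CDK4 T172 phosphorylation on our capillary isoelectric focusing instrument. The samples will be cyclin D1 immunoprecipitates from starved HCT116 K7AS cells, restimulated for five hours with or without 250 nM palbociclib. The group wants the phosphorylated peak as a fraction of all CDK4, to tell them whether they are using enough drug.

Most people would load the cyclin D1 eluates and raise the dose if the phosphorylated peak didn't shrink. But the antibody chooses the CDK4 pool before the instrument sees anything. With this treatment, T172 phosphorylation and kinase activity persist in cyclin D1 precipitates and fall in p21 precipitates. The contrast is dependable, though it comes from blots assessed by eye. Perhaps the complexes that stay active have parted from p21.

I'll therefore precipitate both proteins from each lysate, measure the peak fraction and kinase activity in each, and tabulate them separately. A dish with 20 µM roscovitine throughout stimulation should show that I can detect loss of the cyclin-bound phosphorylated form.

For the dosing question, I'll blot lysate for pRb phospho-T826. There are only scattered observations of it falling at this dose, so I need to see serum push it up and drug bring it down. If it stays high, I'll revisit dose and timing. If it falls, I'll keep 250 nM even with an unchanged cyclin D1-bound peak.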